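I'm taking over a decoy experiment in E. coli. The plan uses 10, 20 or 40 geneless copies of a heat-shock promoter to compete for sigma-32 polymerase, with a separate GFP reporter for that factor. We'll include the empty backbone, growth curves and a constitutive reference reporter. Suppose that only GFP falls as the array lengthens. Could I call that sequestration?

These are binding sites presented within whole promoters, which gives me pause. Other traffic on a site can make it a poorer trap. With TetR, promoter arrays sequester less than equal numbers of bare operators, perhaps because initiation disturbs the repressor, so they understate what a decoy could achieve.

But that comparison needs a protein with its own site, separable from the promoter. My target is a sigma factor, which, as part of RNA polymerase, recognises the promoter itself. Removing the −35 and −10 elements would remove the very thing it binds.

Whole promoters are therefore the right construct. A graded fall in GFP, with growth and the reference unchanged, would support competition for sigma-32 polymerase. I'll build the series as written and plot output against promoters per cell.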